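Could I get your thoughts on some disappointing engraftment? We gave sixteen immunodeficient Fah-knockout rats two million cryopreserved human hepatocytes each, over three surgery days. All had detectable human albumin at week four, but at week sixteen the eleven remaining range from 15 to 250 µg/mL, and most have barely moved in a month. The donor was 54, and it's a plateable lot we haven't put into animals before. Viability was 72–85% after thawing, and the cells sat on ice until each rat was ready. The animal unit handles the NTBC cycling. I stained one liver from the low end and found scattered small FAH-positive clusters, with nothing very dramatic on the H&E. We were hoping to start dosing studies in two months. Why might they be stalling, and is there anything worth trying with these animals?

My best bet is too little selection pressure. Small clusters show that the cells engrafted, but the surrounding liver should look injured after effective NTBC withdrawal.

- Check the unit's actual doses, dates and weights. Weight tracks liver injury poorly in these rats, so judge by tyrosine, succinylacetone and liver enzymes at the end of a withdrawal. Exclude medicated feed, then try half the rats on a fixed cycle of seven days at 0.2 mg/L and four at 5 mg/L, since waiting for weight loss can be fatal. Rescue early for illness, about 10% loss or your approved limit.
- The lot is next likeliest, since older donors often expand poorly and plateability doesn't predict repopulation. Suspect it if the host liver is injured but human clusters lack Ki67.
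- Rejection is likelier if albumin is falling. Confirm the immune genotype and stain for CD68 around clusters, as macrophages persist even in Il2rg knockouts.

Time on ice could explain the spread more than the stall, so compare albumin with surgery day and order. Also check whether the missing rats died during withdrawal before pushing harder.

Measure albumin fortnightly over two to three cycles, with liver enzymes, as tolerance may differ between colonies. If albumin rises severalfold, extend the regimen to the rest, and otherwise keep them for pilot work. You probably have a few percent repopulation at most, so dosing in two months is unlikely. I'd start another cohort now with a young, proven donor, thawing in batches and injecting within an hour.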